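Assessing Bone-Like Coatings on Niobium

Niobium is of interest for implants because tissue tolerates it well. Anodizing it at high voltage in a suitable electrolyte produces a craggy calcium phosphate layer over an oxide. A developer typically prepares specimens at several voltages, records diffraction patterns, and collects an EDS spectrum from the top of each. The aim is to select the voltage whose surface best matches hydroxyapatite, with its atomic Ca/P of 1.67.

Make this selection on polished cross-sections. Spectra taken from above a rough coating can run higher by anything up to about 0.5 in Ca/P, so a calcium-poor specimen may look ideal while a good one is rejected.

Embed, section and polish each specimen, then record at least three EDS line profiles across the coating. Keep the outermost 2 µm, or less if the calcium phosphate layer is thinner, and discard pores and resin. Divide each profile's average calcium atomic percentage by its average for phosphorus. Such values appear to track diffraction better, but support is modest, so compare them with your own patterns.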